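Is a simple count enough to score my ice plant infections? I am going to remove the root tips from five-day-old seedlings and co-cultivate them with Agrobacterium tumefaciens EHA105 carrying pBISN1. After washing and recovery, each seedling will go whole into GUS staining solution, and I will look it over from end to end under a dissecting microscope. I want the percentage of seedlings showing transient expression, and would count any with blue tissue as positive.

Yes, that count answers your question. Divide the number of seedlings with visible blue tissue by the number examined and multiply by 100.

Scoring goes wrong in this system when someone keeps only the roots, reasoning that expression must be next to the wound. In three- to five-day-old ice plant given this strain and vector, root tip removal does increase the share of positives, but the blue turns up mostly in the cotyledons, sometimes in the hypocotyl, and not in the roots. A root sample can make a successful infection look like a failed one.

You are staining whole seedlings and inspecting every organ, so expression far from the cut is already included. There is no tissue choice to make and no need for a preliminary comparison of separate organs. A seedling with blue cotyledons and a white root is an ordinary positive, and it counts once however many patches it has.

Go ahead as you describe, and report the result as the percentage of seedlings staining for GUS.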